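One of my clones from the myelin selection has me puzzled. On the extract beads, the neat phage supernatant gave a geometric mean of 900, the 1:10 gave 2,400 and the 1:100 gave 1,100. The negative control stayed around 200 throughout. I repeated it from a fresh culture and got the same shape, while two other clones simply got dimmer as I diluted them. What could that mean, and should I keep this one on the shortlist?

Keep it. A reproducible peak at 1:10 looks like a hook effect, and the clone is still over five times background at 1:100.

Most likely, excess phage carried through the washes soak up the detection antibody, or free antibody fragment in the supernatant competes with phage for antigen. This clone may simply produce more than the others, so the shape says little about affinity.

Run threefold dilutions with extra washes, alongside PEG-purified phage. If washing restores the top signal, it was carryover, whereas improvement only after PEG points to soluble competitor. Check the scatter too, since bead clumping can push the brightest beads outside your singlet gate.

Meanwhile, use it at 1:10, confirm that it stays dark on an unrelated extract, and rank your clones at matched titres.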